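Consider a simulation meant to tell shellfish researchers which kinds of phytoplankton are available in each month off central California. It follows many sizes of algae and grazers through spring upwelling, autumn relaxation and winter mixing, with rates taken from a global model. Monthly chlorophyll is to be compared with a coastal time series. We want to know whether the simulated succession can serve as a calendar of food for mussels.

Chlorophyll is a sum, Chl = Σθᵢ·Bᵢ, of each group's carbon Bᵢ times its pigment-to-carbon ratio θᵢ. Many communities give the same sum, so succession must be tested against the separate Bᵢ.

Those depend on grazing. In a size-structured California Current model, a low-prey refuge common to all grazers leaves diatoms with the least biomass, whereas the following construction makes them dominant inshore.

Start with a grazer's preference-weighted prey total F. Feeding stops below a threshold T, so usable food is X = max(F − T, 0). Saturation contributes X/(X + k), with half-saturation constant k, and easing near the threshold contributes 1 − exp(−ΛX), with Λ = 1 m³/mmol C. Their product scales the maximum grazing rate, replacing the former saturation and refuge factors.

Now adopt T = 0.012·V^0.27 mmol C/m³ for grazer volume V in µm³. A grazer with a thousand times the volume then needs roughly six times the food to begin feeding. Expect few large zooplankton.

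If observed diatoms clearly exceed ours, we rerun with only this change. We build the calendar from that run provided diatoms recover and chlorophyll, grazer sizes and the zooplankton-to-phytoplankton carbon ratio are acceptable.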